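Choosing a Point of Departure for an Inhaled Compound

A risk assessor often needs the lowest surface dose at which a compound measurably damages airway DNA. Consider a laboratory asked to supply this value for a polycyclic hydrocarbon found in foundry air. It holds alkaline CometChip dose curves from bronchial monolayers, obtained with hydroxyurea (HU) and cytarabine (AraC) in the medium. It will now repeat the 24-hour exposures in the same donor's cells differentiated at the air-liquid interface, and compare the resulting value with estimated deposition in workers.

The lowest detectable effect depends on the background beneath it. HU and AraC reveal bulky adducts by stalling their repair after the strand is cut. However, the 1 mM HU and 10 µM AraC that monolayers tolerate raise damage in differentiated vehicle controls. Small responses can then be lost, making the compound seem safer than it is. Omitting the inhibitors can also hide damage.

The laboratory should therefore first titrate downward, centering on 0.25 mM HU and 2.5 µM AraC in the basal medium throughout exposure. It tests 0, 0.125, 0.25, 0.5 and 1 mM HU at a 100:1 molar ratio to AraC, each with vehicle and with 0.57 µg/cm² apical benzo[a]pyrene. A suitable pair reveals this reference compound, causes no cytotoxicity, and keeps controls from exceeding 20–30% tail DNA. The pilot matters because the suggested amounts rest on limited evidence.

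Only then is the foundry compound tested, with and without inhibitors, against each arm's own vehicle control. The point of departure is drawn from noncytotoxic doses and reported with the inhibitor concentrations used.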